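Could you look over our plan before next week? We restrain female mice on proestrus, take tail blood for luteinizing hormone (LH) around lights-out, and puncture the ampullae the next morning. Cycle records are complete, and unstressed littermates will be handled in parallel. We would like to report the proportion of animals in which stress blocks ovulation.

Add a search of the whole oviduct before you score any mouse as negative. Some stressed mice with flat evening LH and empty ampullae have oocytes further along, apparently from early ovulation, so your plan could overestimate blockade.

Collect both oviducts intact. Whenever an ampulla yields nothing, open the full tube with fine needles and record oocyte number and position. Write "no ovulation detected by collection" only when both sides are completely searched and empty. Position is indirect evidence, so confirm suspected early ovulation by collecting sooner in another cohort.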